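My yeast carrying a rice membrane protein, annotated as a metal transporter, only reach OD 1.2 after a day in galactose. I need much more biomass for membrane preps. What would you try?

I would grow the biomass first and induce late, since galactose is a mediocre carbon source and membrane protein expression often stalls growth. Assuming a GAL promoter, grow a selective glucose starter, then expand in selective medium with 2% raffinose, or 3% glycerol plus 2% lactate, and 0.1% glucose. At OD 2 to 3, add 2% galactose along with concentrated yeast extract and peptone to 1% and 2% final. Plasmid loss is usually tolerable over this short period. Compare 6, 12 and 20 hours by western blot of crude membranes.

Run empty vector alongside in your current medium. If it grows well, your protein is the burden, so induce at 20 to 25°C, shorten induction, or use a centromeric plasmid.

If both grow poorly, suspect the medium or strain. Use filter-sterilized galactose, double the nitrogen base and required supplements, and shake at 220 rpm in baffled flasks no more than one fifth full. Some S288C derivatives use galactose poorly, and metal uptake mutants may need their metal supplemented. A protease-deficient, galactose-competent host such as BJ5464 is a good alternative.

If density stays low, simply grow more liters. Expect roughly 1 to 2 g of wet cells per liter per OD unit, and freeze pellets at −80°C until you have enough. Choose conditions by transporter yield per liter, because the densest culture may express the least.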